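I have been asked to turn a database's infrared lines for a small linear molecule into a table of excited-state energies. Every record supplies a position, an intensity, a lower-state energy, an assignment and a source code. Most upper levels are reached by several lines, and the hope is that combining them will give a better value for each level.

Before averaging, I need to know that each group really is one level. Otherwise sound records can have wrong P/Q/R letters, sometimes enough of them to defeat a median. I will match records to their parent list by lower state, wavenumber and intensity, ignoring branch, upper J and upper parity. Where labels differ, I will choose the allowed J′ whose trusted energy equals lower energy plus wavenumber, fix branch and parity, and only then group. How widespread this fault is remains unknown, so my own count of disagreements will decide whether repairs are needed.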